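A hurried reader who sees the ratio of phosphorylated to total GSK3β double will conclude that cells contain more of the phosphorylated kinase. But the inhibitor CHIR99021 can, for unknown reasons, deplete the total protein. Halving that total doubles the ratio while the phosphorylated band stays unchanged.

Long exposure to ATP-competitive inhibitors of another kinase, AKT, can also lower the total. Here phosphorylation really rises, but the ratio exaggerates it. In both cases the treatment has reached the denominator, and each band is better judged against an independent loading control.

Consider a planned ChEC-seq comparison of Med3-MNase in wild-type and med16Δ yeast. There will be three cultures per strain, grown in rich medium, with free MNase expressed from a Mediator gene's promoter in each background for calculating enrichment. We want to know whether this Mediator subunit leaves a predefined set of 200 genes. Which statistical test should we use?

A test inherits whatever is in the ratio, and this ratio also has a denominator exposed to the intervention. The deletion corresponds to the drug, and free MNase to total kinase. Whereas the kinases fall, free MNase can become more abundant in a Mediator mutant and give more signal even after depth scaling. Imagine a fusion signal of 80 in both strains, over a control that goes from 10 to 20. Log2 enrichment drops from 3 to 2, and a sound test could endorse a loss that never occurred.

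First, therefore, blot the fusion and free enzyme and overlay the scaled controls. If the genotypes differ on either count, use each gene's transcription end site, which is nucleosome-depleted and should be free of Mediator. Calculate E = log2(U/T) within each library, with U covering 500 bp upstream of the start and T covering 500 bp centred on the end. Now compare genotypes across the set with a Wilcoxon rank-sum test. Calculate E separately for free MNase, and claim no binding change if it shifts as far as the fusion does.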